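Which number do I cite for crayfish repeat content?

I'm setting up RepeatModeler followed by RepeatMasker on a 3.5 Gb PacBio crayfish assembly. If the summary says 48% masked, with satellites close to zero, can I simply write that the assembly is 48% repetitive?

Run standalone Tandem Repeats Finder first, as you should by default on big long-read assemblies. Your pipeline also shows near-zero satellites in the slug *Deroceras laeve*, where it misses most tandem sequence and a direct search recovers an additional quarter or more of the assembly. Whether crayfish behave similarly is something your summary can't tell you.

Search a copy with the interspersed repeats hardmasked, save the parameters, and merge overlapping calls. Then cite the percentage of bases covered by either program, stating how much the tandem search added.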